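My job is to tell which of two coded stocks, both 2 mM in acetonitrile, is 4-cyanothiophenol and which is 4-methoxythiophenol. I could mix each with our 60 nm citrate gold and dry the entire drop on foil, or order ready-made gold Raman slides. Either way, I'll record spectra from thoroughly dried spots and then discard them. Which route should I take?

The solvent's own nitrile band is the obvious worry, but acetonitrile will have evaporated before I measure.

More interesting is that I'd be exchanging the surface layer of a colloid that relies on charge. If the replacement carries less, particles clump and settle. On citrate gold, electron-withdrawing substituents such as cyano preserve the charge, whereas donors such as methoxy cause aggregation despite their polarity. For dispersed tags, I would shortlist by strongly positive Hammett constant before considering spectra.

But I'm drying the whole drop. The methoxy mixture may well clump first, yet all its gold lands on the foil, and drying aggregates both samples anyway. Clumping can change brightness, but it can't give the methoxy compound a nitrile stretch.

I'll use the colloid we have, dry both mixtures, and label as cyano the stock with the band near 2225 cm⁻¹.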